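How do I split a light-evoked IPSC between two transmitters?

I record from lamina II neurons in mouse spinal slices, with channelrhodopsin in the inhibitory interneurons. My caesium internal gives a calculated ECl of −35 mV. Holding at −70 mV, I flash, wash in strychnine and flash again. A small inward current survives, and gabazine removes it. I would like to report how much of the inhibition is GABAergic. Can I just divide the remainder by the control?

Best answer: That gives a current fraction at −70 mV. Since I = g(V − Erev), your remainder could be a large conductance close to reversal. Even in a dialysed cell, GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to about 30 mV negative to calculated ECl. Labs disagree on this, so check by measuring both current-voltage relations in every neuron.

1. With QX-314 inside, step from −105 to +15 mV in randomized 10 mV increments, flashing 600 ms into each 800 ms step.
2. Repeat in strychnine, then add gabazine to confirm complete block.
3. Subtract a cubic fitted to the baseline around each response, and average 4–20 ms after flash onset.
4. Correct the voltages: V = command − junction potential − total current × uncompensated series resistance.
5. Fit splines. The strychnine curve is GABA, and control minus strychnine at matched voltages is glycine.

Read the reversals from the zero crossings and the conductances from the slopes at −60 mV. Report g_GABA/(g_GABA + g_gly) with your window and flash duration, because longer flashes favour GABA.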